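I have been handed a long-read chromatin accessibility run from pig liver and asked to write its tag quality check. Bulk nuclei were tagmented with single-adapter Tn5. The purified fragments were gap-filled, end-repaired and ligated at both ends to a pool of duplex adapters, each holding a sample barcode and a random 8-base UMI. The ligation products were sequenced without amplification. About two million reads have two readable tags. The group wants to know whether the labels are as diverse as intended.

First I need to decide whether the two ends count as separate draws from the pool. They would not if single-adapter fragments had been barcoded by droplet PCR. There, most reads with two tags carry the same UMI twice, probably because a strand folds back and its untagged 3′ end extends over its own tag.

This library does use one Tn5 adapter, but each UMI arrived in its own ligation event, and no polymerase step followed. Nothing could have copied a tag to the opposite end. The ordinary independence calculation applies, so my plan is as follows.

1. I will extract both tags and reverse-complement the far one, so that all UMIs are read in the same direction.
2. I will assign samples by barcode and set aside reads with irreconcilable barcodes as possible chimeras.
3. I will tabulate base composition at each UMI position and the frequency of each whole UMI. There are 4^8 = 65,536 possibilities, so four million tags should give about 61 observations of each if the pool is even.
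4. I will count exact matches between ends. A uniform pool predicts 2,000,000/65,536, or about 30. For an uneven pool, I should multiply the read count by the sum of the squared UMI frequencies instead.
5. I will shuffle the second UMIs among reads within each sample and compare edit distances before and after. The distributions should overlap. If there is a spike at zero, I will first check that my parser has not read the same end twice.
6. I will align the inserts and keep both UMIs as separate labels with the coordinates. Making a consensus of them would mix unrelated sequences.

My report will cover pool evenness, barcode conflicts and observed against expected matches. Different UMIs on nearly every read are the healthy outcome for this preparation.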